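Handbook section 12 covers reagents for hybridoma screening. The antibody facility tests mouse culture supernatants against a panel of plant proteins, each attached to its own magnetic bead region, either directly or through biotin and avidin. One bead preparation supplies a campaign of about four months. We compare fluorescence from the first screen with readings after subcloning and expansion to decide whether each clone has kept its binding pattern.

Store the finished beads as single-use portions at −80°C, starting on coupling day. The supplier's refrigeration advice concerns uncoupled beads. Attached proteins, particularly biotinylated ones, can gain or lose signal over weeks at 4°C, so no common scaling factor repairs them.

1. After blocking, transfer each region into PBS (pH 7.4), 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Beads generally tolerate one thaw without glycerol.
2. Portion wells × 500 × 1.25 beads per tube, with spare tubes. This allows for pipetting losses and reading at least 30 per well.
3. Freeze immediately in darkness, leaving one set refrigerated as a reference.
4. After 24 hours, titrate positive serum covering every target in triplicate on thawed and reference beads, because proteins differ. Curves should overlap, with 100 × SD/mean generally under 10%. Otherwise, couple that target fresh in smaller lots.
5. Thaw, resuspend and combine portions on screening day. Discard leftovers, since refreezing is untested.
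6. Chart freshly thawed control serum on every plate, per target and within its linear range, because our six-month expiry lacks published support.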